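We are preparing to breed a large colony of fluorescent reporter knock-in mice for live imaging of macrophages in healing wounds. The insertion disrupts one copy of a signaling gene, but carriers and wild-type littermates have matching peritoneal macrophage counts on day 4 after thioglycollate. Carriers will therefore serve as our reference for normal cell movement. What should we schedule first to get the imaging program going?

First test provoked exit in both genotypes. On thioglycollate day 4, randomize mice to intraperitoneal lipopolysaccharide (1.25 µg in 250 µL) or PBS, then count lavage macrophages four hours later. Wild-type counts must clearly fall. Compare the treated-to-PBS ratios through the genotype-by-treatment interaction on log counts.

Your matching totals could conceal slow cells, plausibly because reduced entry offsets reduced departure, and that would distort your imaging reference. Whatever happens, also compare unchallenged macrophages in transwells with and without MCP-1. Expand the colony once both assays' confidence intervals satisfy predefined equivalence margins.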